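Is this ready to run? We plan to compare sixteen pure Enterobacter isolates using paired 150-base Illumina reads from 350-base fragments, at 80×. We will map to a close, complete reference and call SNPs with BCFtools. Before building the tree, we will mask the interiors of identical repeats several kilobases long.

**Best answer:** A mask rejects a whole class of sites unexamined, and rules like that can lose real cases and make isolates look too similar. It only wastes evidence, though, if the rejected sites could have been called reliably.

With nanopore data they often could. Long reads resolve repeat SNPs that a blanket mask removes. Clair3's `--haploid_precise` can also discard well-supported SNPs mislabelled heterozygous, which is why that workflow needs candidates from a second caller.

Your fragments, however, are 350 bases long. One from deep inside an identical repeat reaches no unique flank, so it cannot be assigned to a copy. Nor do your calls pass through Clair3. Keep the mask, apply your usual depth, quality and allele-frequency filters, and run it as written.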